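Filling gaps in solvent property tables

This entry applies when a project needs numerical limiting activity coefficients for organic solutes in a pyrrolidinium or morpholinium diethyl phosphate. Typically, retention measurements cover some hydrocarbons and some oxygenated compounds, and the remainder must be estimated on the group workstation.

1. Sort solutes by family, because the most accurate COSMO-RS level differs between families.
2. Default to BP-SVP-AM1 for hydrocarbons. This cheapest setting reads low but usually comes closest. BP-TZVP reads lower, and BP-TZVPD-FINE overstates alkanes roughly tenfold.
3. Default to FINE for alcohols, ketones and ethers, because it handles them best.
4. Verify all three against your measurements, since other labs' experience is inconsistent. Keep each family's level with the least root mean square ln(predicted/measured), because percentage errors reward underprediction and rankings conceal bias.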